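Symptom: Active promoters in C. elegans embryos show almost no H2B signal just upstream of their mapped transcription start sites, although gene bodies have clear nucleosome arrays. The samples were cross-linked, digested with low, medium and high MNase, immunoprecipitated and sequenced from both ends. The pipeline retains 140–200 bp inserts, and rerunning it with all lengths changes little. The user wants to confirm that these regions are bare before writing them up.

Possible cause: Fragile nucleosomes are already cut below 140 bp at the lowest dose. The filter removes their fragments, and without the filter, abundant intact nucleosomes overwhelm them.

Remedy: Extract inserts under 140 bp from each digest, checking that this limit sits just below the mononucleosome peak. Divide their counts by that digest's total of short inserts and multiply by one million. Normalize the 140–200 bp class separately.

Call peaks on the low-dose short track. Keep those with at least five fragments that either overlap no ordinary nucleosome or exceed the low-dose mononucleosomal signal at least fourfold. Then confirm that their normalized short signal falls through the medium and high doses.

If nothing appears: Multiply the low-dose short-fragment count by 170 and divide by the mappable genome size. Aim above 1.3, and remember that absent peaks do not prove bare DNA.

Caution: This behavior is known mainly from yeast and flies. In worms, check that the peak sits within the promoter trough and that high-dose short fragments instead trace the neighboring nucleosomes.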